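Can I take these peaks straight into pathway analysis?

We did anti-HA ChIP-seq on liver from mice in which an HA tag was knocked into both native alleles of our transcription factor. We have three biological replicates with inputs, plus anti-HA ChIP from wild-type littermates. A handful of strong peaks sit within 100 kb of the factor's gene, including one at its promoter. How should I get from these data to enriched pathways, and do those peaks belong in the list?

Yes, they belong, as long as they pass the same filters as everything else.

Such a cluster would be suspect if you had expressed the factor from a BAC or fosmid absent from your controls. Reads from that added DNA map back to the clone's source interval, and the higher dosage is thought to turn weak background into calls. In that design, you would hold out the whole interval and recover peaks only on independent evidence. Your mice carry the tag in the native alleles, so they have the same two copies of the region as their littermates. Masking it would only risk losing real sites.

Proceed in the normal way:

1. **Align and assess the libraries.** Check mapping rates, duplication and enrichment so that a failed sample does not distort the result.
2. **Call peaks against each animal's input.** This accounts for uneven fragmentation and coverage. Remove the standard blacklist regions for your assembly.
3. **Apply the wild-type control.** Drop sites with comparable anti-HA enrichment in the littermates, since that signal does not depend on the tag.
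4. **Require replicate support.** Use one rule throughout the genome, including around the factor's gene.
5. **Examine motifs near summits.** Central enrichment of the expected motif supports the experiment as a whole. Individual peaks need not all contain it, because factors can bind through partners.
6. **Link peaks to genes.** State your rule, such as the nearest transcription start site within a fixed distance.
7. **Test pathways.** Use liver-expressed genes as the background, or general liver functions may dominate. Choose a method that accounts for locus length, since large loci collect more peaks by chance, and correct for multiple testing.

You can report the promoter peak as binding at the factor's own gene. Claiming that it changes expression would take a functional experiment.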